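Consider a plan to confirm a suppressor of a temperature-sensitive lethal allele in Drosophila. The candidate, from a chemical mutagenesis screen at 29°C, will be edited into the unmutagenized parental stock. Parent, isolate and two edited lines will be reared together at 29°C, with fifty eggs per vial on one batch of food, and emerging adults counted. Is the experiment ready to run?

Unequal crowding is the familiar hazard in fly viability tests, but the fixed egg number deals with it. Less obvious is that a challenge met by a complete system is being used to judge one of its parts. Where success requires a minimum level of function, partial activity and no activity can earn the same score. Thus a weakened CRISPR defence can seem useless against phage, probably because infection comes in repeated rounds, although it still turns away plasmids.

The complete system here is the isolate, with all its induced variants, and the challenge is reaching adulthood at 29°C. The edit might restore considerable function without yielding any adults, and so be mistaken for a bystander.

In nematodes, a true suppressor rebuilt in a clean background can be nearly silent at the screening temperature yet evident half a degree cooler, probably because other variants supported the original isolate. Whether these flies behave that way needs checking, so the plan should be extended. Rear the parent at 0.5°C intervals below 29°C until a few adults emerge, then compare all strains across that range. Also revert the candidate in the isolate. Keep the candidate if either reversion weakens rescue or the edited lines outsurvive the parent near its threshold.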